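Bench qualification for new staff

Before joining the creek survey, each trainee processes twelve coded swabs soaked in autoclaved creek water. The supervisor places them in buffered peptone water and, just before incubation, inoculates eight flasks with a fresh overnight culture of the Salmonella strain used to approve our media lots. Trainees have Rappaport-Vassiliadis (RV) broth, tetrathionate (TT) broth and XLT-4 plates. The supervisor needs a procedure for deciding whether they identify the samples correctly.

Positives in this exercise come from healthy cells of a strain known to grow in both broths. Wild Salmonella from surface water can fail in both, which is why field pre-enrichments also need direct plating. These flasks hold only the fresh control strain, so ordinary broth scoring is sufficient.

1. Incubate the flasks for 20–24 hours under our usual BSL-2 conditions to build up cell numbers.
2. Pipette 0.1 mL into 10 mL RV and 1 mL into 10 mL TT, changing tips to prevent carryover. Incubate for 20–24 hours at the temperatures used for lot approval.
3. Plate the broths separately on XLT-4 so that errors can be traced. Incubate at 37°C and check at 24 and 48 hours.
4. Purify suspect colonies and verify them by agglutination, since appearance is only presumptive.
5. Call a sample positive if either broth gives a verified isolate, and negative if neither does.
6. Compare the calls with the key. Investigate mismatches as handling, labelling or media faults, because this strain should be recovered readily.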